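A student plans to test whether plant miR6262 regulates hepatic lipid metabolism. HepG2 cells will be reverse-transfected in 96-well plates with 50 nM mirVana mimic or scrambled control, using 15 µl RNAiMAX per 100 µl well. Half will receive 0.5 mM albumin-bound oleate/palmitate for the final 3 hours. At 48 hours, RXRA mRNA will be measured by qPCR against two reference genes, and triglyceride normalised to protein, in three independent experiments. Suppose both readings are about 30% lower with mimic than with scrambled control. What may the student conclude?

The figure I'd look at first is the RNAiMAX volume. A 96-well transfection normally uses about 0.3 µl, so 15 µl is roughly fifty times that, and 15% of the well. If it means neat reagent, I'd expect extensive membrane damage and death over 48 hours, especially as reverse transfection exposes the cells before they attach. Three hours of albumin-bound oleate/palmitate would add little to healthy cells, but could further injure these.

You might argue that the scrambled control receives the same dose. That does mean reagent toxicity alone needn't create a difference between arms, but both would be measured in a damaged, selected remnant of the culture. A small sequence-dependent difference in survival or stress could then readily move RXRA and triglyceride by 30%. Reference genes and protein correct for the amount of material, but not for its condition, and could themselves be unreliable with so few cells left. Three experiments would simply repeat the problem.

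As written, the student could say only that both readings were lower with mimic under probably cytotoxic conditions, which would not establish regulation of lipid metabolism. Check whether 15 µl actually means prediluted reagent. If it does, and the cells are healthy, the result supports an effect of the mimic in HepG2. Otherwise, repeat with roughly 0.1–0.5 µl per well, measuring viability in untreated, reagent-only, scrambled and mimic wells, with and without fatty acids. Even then, direct RXRA targeting would need a reporter with a mutated binding site, and 50 nM transfection would say little about dietary exposure.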